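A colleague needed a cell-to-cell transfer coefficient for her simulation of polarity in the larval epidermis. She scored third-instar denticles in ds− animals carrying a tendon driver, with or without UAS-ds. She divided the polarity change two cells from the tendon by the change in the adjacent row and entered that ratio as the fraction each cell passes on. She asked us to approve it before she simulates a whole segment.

The coefficient is not ready, because its numerator may contain no transmitted signal. Outer rows can also change in ft− animals, where Ds has no Fat to bind. She should score ft− larvae carrying her driver, both with and without the same transgene. For each row, she should subtract the change within that pair from the change within her ds− pair, then refit using the remainders and their confidence intervals across larvae. Unless both rows retain a shift toward the tendon, the simulation should include zero transfer, although weak relay remains possible.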